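In young adults tested immediately on scenes with "old," "similar" and "new" responses, two scores for distinguishing lookalikes from studied images rank emotional and neutral scenes in opposite orders. Scoring "new" responses favors neutral scenes, while scoring "similar" responses favors emotional ones, even though ordinary recognition barely differs. Counting only "new" responses, as old/new tests do, therefore gives a ranking that the other score reverses.

One possible explanation is that "new" mixes noticing a change with failing to recall the original. Alternatively, emotional lookalikes may just feel more familiar, shifting answers from "new" to "similar" without better memory for detail. Which score better reflects discrimination isn't established.

Check existing three-option data or an adequately sized pilot:

1. Include repeated images (targets), lookalikes (lures) and unrelated images (foils) in every category. A workable design uses 2.5-second study exposures and 26 test images of each type per category.
2. Give everyone the same instructions: "old" means identical, "similar" means resembling a studied image, and "new" means completely new. This format works, but isn't known to outperform old/new testing.
3. For each participant and category, calculate both P(similar | lure) − P(similar | foil) and P(new | lure) − P(new | target), where P(similar | lure) is the proportion of lures called "similar." This exposes disagreement without resolving it. Also report recognition, P(old | target) − P(old | foil), and all response proportions.

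If the rankings agree, report both and proceed. If they disagree, report that the result depends on scoring. Before naming a winner, first try a forced choice between each target and its own lure, using fresh items or participants.

The reversal is clear for negative versus neutral scenes and weaker for positive versus neutral. Negative and positive scenes do not reverse, although only the "similar" score separates them, favoring negative. These negative scenes are also more arousing, and more arousing lures draw more "similar" responses. Before crediting unpleasantness, obtain independent arousal ratings for all images and compare high- and low-arousal halves within each emotional category.

For objects shown for a second or less, "similar" responses to lures show no emotional advantage. Whether the reversal extends to faces, words, briefly shown scenes, longer delays, or older or clinical groups isn't established. There, calculate both scores if you already collect three responses, since it costs nothing. Otherwise, pilot the harder three-option task before switching.

Keep old/new testing when there are no lures, or when you only need to know how often lookalikes are accepted as old. To claim that one category is better discriminated, calculate both scores and require an independent test if they disagree.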